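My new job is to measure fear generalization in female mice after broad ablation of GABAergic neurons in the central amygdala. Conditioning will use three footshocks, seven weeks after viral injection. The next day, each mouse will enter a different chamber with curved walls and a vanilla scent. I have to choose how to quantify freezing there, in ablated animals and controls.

I could simply count frames without movement. But these animals will have lived for weeks with part of the brain's braking system missing, and tissue in that state may generate seizures. A motion detector can give the same score to fear, a quiet seizure and the torpor that follows one.

The likely source here would be the posterior basolateral amygdala, freed from its feedback inhibition. Any seizure-related stillness in the second chamber would look like fear spreading to a safe place, and I would overstate generalization.

Male mice can develop epilepsy one to two months after this ablation, probably for that reason, and novelty seems to bring on attacks. I can't assume the same risk in females, so I need to find out. I'll implant frontal and parietal screws with a cerebellar reference in both groups, and synchronize video with EEG sampled at 1 kHz. Recording will span several home-cage days, the transfer and the test itself. I'll report seizure incidence and give freezing both ways, including and excluding ictal and postictal stretches, with EEG recovery marking where each stretch ends.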